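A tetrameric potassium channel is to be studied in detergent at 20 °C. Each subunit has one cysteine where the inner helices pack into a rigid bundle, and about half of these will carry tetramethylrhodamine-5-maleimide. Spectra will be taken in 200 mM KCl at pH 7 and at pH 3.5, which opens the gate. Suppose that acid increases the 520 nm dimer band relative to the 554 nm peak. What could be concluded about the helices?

Begin with what the signal requires. Two molecules must both meet and adopt a particular alignment, and the transition under study may affect each requirement differently. A stiff scaffold can hold neighbours close together at the wrong angle. When it relaxes, they may find the right angle more often, although their attachment points are farther apart.

Here the scaffold is the closed bundle, and the dye has almost no linker with which to escape its grip. This probably explains why opening can increase rhodamine stacking. The behaviour is established for just one site in one protein, but it makes the obvious inference, that acid draws the labeled positions together, unsafe. One could end up proposing a constriction where the channel actually widens.

The stronger band would therefore show a change of state, without giving the direction of movement. To obtain that, measure anisotropy at both pH values, using this preparation and one with 0.05–0.1 dye per subunit. Energy transfer between neighbouring dyes depolarizes their emission, so separation should raise the heavy sample's anisotropy toward that of the sparse one. Conclude that the helices separate only if this happens while the sparse value stays nearly constant and the mean lifetime is unchanged across samples and conditions.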